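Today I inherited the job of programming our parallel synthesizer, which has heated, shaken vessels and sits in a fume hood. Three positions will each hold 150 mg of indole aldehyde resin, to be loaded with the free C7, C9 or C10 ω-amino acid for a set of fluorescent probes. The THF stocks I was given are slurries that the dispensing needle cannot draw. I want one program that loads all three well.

I'll remake each stock as 20 equivalents in 7.5 mL of acetic acid and dispense it onto resin in 5 mL of anhydrous methanol. Pumping in trimethyl orthoformate would be convenient, but I'd expect only a third of what 3 Å sieves deliver. That ratio isn't firmly established, so a spare position can test it. Each vessel therefore gets 5 g of sieves by hand, then 18 hours at 37 °C. I need a pause to decant the suspensions off the sieves before adding NaBH3CN (30 equivalents, 18 hours, unheated), with vents open for hydrogen and HCN.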